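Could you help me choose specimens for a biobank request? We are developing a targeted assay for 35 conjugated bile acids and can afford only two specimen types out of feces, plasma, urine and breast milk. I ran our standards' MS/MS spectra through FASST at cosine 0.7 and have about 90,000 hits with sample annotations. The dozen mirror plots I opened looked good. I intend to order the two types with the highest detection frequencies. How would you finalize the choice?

First rescore all 90,000 hits against their raw spectra, because your ranking depends on which ones hold up. FASST compares simplified spectra, which can hide conflicting peaks. Conjugates that share strong fragments could lose most of their hits, and a dozen plots cannot tell you which.

Fetch each scan by its universal spectrum identifier and leave out those you cannot retrieve. Match unfiltered peaks one-to-one within 0.02 Da for high-resolution scans. Using consistently scaled intensities, calculate Σ(aᵢbᵢ)/√(Σa² × Σb²), with matched peaks above the line and all peaks below it. Start by requiring more than 0.7 and at least three matched ions, checking sparse spectra by hand.

Next, tabulate survival for each bile acid, since uneven losses could reorder your specimen types. Search your standards against established libraries to flag those that also match isomers or other structures.

Then rank specimen types by the proportion of distinct samples with a retained hit, checking that instrument type does not explain the order. Before spending the budget, confirm the leading compounds against your standards in a few pilot specimens.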